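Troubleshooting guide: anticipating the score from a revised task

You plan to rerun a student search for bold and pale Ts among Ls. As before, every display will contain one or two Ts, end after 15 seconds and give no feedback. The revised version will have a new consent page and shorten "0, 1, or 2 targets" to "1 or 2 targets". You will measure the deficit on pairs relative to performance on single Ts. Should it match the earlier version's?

Dropping the zero promises participants a target. Expect a larger deficit, perhaps around three times the old one, with little change in how often both Ts are found.

People given that promise keep searching when they have found nothing, and most miss a pale lone T only when time runs out. Their single-target accuracy is higher. Because the deficit equals P(bold hit alone) × P(pale hit alone) − P(both hit), it grows too. Reading only the final score would suggest a deterioration on pairs that has not occurred.

Put the three rates from each version side by side and locate the change. Wording is the likely cause of a raised baseline, but a rerun also brings a new intake. To settle it, randomly allocate new participants to the two phrases on identical displays, entering timeouts as the full 15 seconds. Longer searches on misses and a higher baseline, with similar pair accuracy, mean that the estimate depends on wording. Extra hits and false clicks without longer searches point to readier clicking on doubtful items.

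Neither outcome identifies the correct baseline. If your aim is direct comparison with the earlier version, retain its phrase and report it exactly.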